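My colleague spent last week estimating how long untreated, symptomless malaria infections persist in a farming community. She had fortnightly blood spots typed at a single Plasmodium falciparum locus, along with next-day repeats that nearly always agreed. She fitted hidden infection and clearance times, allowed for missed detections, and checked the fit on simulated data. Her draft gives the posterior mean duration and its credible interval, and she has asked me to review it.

The draft can stand. Single-locus durations need reading as lower bounds when relapses can share the earlier genotype, as in vivax, because the model can then divide a long infection into short episodes linked by relapses. Her parasite is falciparum, which has no dormant liver stage, and her model has no relapse process with which to make that division. Falciparum duration is generally recovered unless detection is poor or durations are highly variable, and her repeats and simulation check address those concerns. She should report the mean and interval as written.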